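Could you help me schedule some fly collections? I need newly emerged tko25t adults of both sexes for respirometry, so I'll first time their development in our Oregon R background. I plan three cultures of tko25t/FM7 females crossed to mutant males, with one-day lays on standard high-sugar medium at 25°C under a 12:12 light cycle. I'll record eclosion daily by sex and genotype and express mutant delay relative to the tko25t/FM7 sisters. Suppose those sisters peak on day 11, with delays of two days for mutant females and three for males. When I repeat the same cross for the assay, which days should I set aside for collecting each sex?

The delays are measured from the heterozygous sisters' peak, so mutant females peak at 11 + 2 = day 13 and mutant males at 11 + 3 = day 14.

One possible concern is that these sisters are an imperfect stand-in for wild type. FM7 or a single tko25t allele could slow them slightly, and females usually emerge some hours before males. That would matter when attributing the delay to the mutation alone. For scheduling it cancels, because the same reference is subtracted to obtain the delay and added back to obtain the date, and the same cross is being repeated.

The one-day lay and variation in larval growth will spread emergence by roughly a day or two around each peak. This widens the collection window without moving its centre, provided food, temperature and crowding match the pilot.

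The main collections should be on day 13 for mutant females and day 14 for mutant males, counted from the lay as in the pilot. Keeping days 12–14 free for females and 13–15 for males should cover most of the emergence. Vials should be cleared the day before collection starts and the non-Bar flies collected at least daily, so that all are newly emerged.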